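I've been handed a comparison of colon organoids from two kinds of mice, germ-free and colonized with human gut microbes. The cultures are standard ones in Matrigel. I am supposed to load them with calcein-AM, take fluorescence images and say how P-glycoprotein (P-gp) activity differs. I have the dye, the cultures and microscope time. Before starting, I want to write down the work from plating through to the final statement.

The main thing to fix now is what I'll let the images mean. Organoids from the colonized mice look brighter in this assay, and the usual interpretation is less P-gp activity. Yet colon tissue from those mice has more P-gp transcripts and staining, particularly at the apical surface. Brightness won't give me even the direction of an activity difference.

First, I'll consider activation. Calcein-AM is dark until esterases cleave it, so I am seeing loading and hydrolysis along with pumping. Colonization raises carboxylesterase 2 transcripts in colon tissue, and faster hydrolysis might be hiding greater efflux. It is also possible that the tissue differences fade in culture and the gap comes from size, dye access or efflux that really is lower.

Second, I'll consider orientation. Matrigel organoids are usually apical-in. P-gp then pumps into a closed lumen inside the object I'm imaging, so more activity need not make that object dimmer.

Third, I'll plate each group with and without a saturating dose of a selective P-gp inhibitor, load all wells alike and use identical imaging settings. I'll work out colonized minus germ-free brightness for each condition. If the gap is still there with the pump blocked, something else contributes. Seeing both groups brighten, as they do with cyclosporine A, won't validate the comparison.

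Fourth, if the lab needs a functional answer, I'll try monolayers derived from the organoids and a substrate that needs no activation, such as rhodamine 123. The quantity to compare is the portion of transport that the inhibitor removes. I'd treat this as a starting design and adjust it.

Last comes the write-up. I won't claim less activity from brighter organoids or more activity from tissue expression. If whole-organoid images are all I end up with, I'll report their brightness, explain that it mixes hydrolysis with efflux, and state that the P-gp difference is unknown.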